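In 3D7-derived Plasmodium falciparum malaria parasites, the early steps of exit from red cells run late in assays using the protease inhibitor E64, and the head start of mutants lacking the protein SERA5 shrinks or disappears. Treating these timings as normal can therefore hide real differences between lines. Results differ between labs, so check this in your own hands.

Normally, the parasite's vacuole ruptures and the host membrane becomes porous shortly before the cell bursts. E64 blocks bursting, letting you score pores by entry of fluorescent phalloidin. With both reagents, controls take about twice as long to label as they normally take to burst. Cells given phalloidin alone burst on schedule, so E64 causes the delay, but its size varies between assays. With E64 alone, vacuole rupture is at most slightly late in controls, and the mutant slows to match them.

Time exit without E64. Hold mature parasites in 1 µM compound 2, a reversible exit blocker, for 4–6 hours, then wash. Film by differential interference contrast (DIC) at 37°C every 5 seconds, starting 4.5 minutes after washing and continuing for 20–30 minutes. This clearly reveals the mutant's head start, but it times bursting rather than pore formation and misses the earliest events. Count cells that have already burst as bursting at or before the first frame. To time pores, first try phalloidin without E64, checking that you can catch labelling in the seconds before bursting.

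E64 remains appropriate for asking whether pores form at all. A workable recipe is a separate sample with 50 µM E64 and phalloidin, followed for about 35 minutes. Extend that window if cells are still becoming labelled.

Whether the delay extends to other strains, species, mutants, exit blockers or related inhibitors isn't established, so check those too:

1. Split one arrested culture at washout into solvent alone and 50 µM E64. If your assay uses phalloidin, give both samples the dye and the same illumination.
2. Film both samples for 45 minutes. Time vacuole rupture by DIC, visible as a sudden loss of contrast with more distinct, mobile parasites, and count cells that never rupture.
3. Repeat on separate days for each line.

If E64 shifts the timing or the gap between lines, measure kinetics without it and give E64 samples their own longer window. If nothing shifts, use E64 for those lines and conditions.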